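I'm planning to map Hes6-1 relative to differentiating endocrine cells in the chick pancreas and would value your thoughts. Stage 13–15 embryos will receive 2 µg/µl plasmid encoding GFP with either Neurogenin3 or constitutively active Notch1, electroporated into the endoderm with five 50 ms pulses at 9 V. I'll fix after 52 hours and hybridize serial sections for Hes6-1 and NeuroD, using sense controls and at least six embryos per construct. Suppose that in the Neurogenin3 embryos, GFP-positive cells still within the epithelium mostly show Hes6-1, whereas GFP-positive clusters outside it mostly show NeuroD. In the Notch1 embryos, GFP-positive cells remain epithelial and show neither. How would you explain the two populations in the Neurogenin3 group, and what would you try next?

Your two populations could be successive stages or separate fates, so I'd first check that the method reports them faithfully. Electroporation was largely developed on neural tube and relies on an intact epithelium retaining plasmid. Endoderm is thinner, so pulse damage or plasmid load might induce genes or shed cells. However, that would have to reproduce the whole pattern, and your equally electroporated Notch1 cells stay epithelial and express neither gene. Notch could conceivably mask an artefact, but injury is unlikely to produce orderly endocrine differentiation.

Serial sections also rely on neighbouring slices containing comparable cells. Your clusters and epithelial patches should be large enough for a regional comparison, although you cannot establish coexpression within single cells.

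The likeliest explanation is a sequence. Neurogenin3 induces Hes6-1 transiently in epithelial endocrine precursors, which then delaminate, cluster and express NeuroD as Hes6-1 declines. Active Notch holds cells as progenitors before this step. One time point suggests that order without proving it, or showing that Hes6-1 is required.

Next, I'd fix at roughly 12, 24, 36 and 52 hours, using double fluorescent hybridization with anti-GFP staining and a GFP-only baseline. Expect Hes6-1 first, with some double-positive cells near delamination. Then knock down Hes6-1 alongside Neurogenin3 to test its function.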